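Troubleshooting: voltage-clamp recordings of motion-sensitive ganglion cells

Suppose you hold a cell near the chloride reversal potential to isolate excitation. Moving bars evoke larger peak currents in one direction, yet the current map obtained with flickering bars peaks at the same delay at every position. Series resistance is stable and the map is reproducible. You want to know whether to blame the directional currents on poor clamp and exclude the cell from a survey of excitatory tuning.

Possible cause: The excitatory inputs may differ spatially while sharing their timing. In ganglion cell simulations, a center size gradient produces almost as much selectivity as a kinetic gradient, with no characteristic sign in the bar-noise voltage map. Surround and inhibitory differences also escape that map. This is established for modeled voltage responses, so check whether it applies to your clamp currents, which still pool many synapses.

What to do:

1. Image glutamate release from single terminals at both ends of the preferred axis in a few cells.
2. Repeat bar noise and full-field flashes, and confirm that you can resolve width, surround and timing differences above trial-to-trial variation.
3. Measure each terminal's time course at its central bar and its spatial profile at peak response, then compare these across dendritic positions.
4. Add moving bars. If only center size varies, flash responses should match, while motion responses last longer on the side where preferred motion exits.

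Decision: Judge clamp quality by independent criteria. A uniform delay across the map does not justify excluding the cell.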